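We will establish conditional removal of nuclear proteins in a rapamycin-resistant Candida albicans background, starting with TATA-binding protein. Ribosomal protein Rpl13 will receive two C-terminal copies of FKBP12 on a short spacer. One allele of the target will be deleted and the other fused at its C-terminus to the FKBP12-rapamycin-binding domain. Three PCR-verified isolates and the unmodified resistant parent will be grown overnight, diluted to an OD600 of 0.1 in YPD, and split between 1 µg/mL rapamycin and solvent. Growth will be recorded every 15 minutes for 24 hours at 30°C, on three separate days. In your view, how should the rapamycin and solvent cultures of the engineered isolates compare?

Optical density responds to light scattered by cells, so it reports accumulated biomass and only indirectly the location of TATA-binding protein. Rapamycin should join the tagged protein to Rpl13-FKBP12, allowing ribosomal subunit export to draw it out of the nucleus. Because all three nuclear RNA polymerases need this protein and no untagged allele remains, successful removal should halt growth.

The tags could themselves cause poor growth, either by impairing ribosomes or by weakening the only copy of an essential factor. That cost, however, would appear in both halves of each split culture. To hide the response, it would have to leave the solvent culture barely growing, which is unlikely for isolates that were recovered and grown overnight. Both kinds of C-terminal fusion are generally tolerated in yeast, and comparing the solvent curves with the parent will reveal any modest handicap.

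Direct inhibition of TOR could also resemble successful depletion. The resistant background should prevent this, and the treated parent checks that resistance at the chosen dose. Adding FKBP12 could restore sensitivity if resistance rested solely on loss of the native FKBP, but it would not overcome a drug-resistant TOR1 allele, the usual basis of this method. If tethering did nothing in such a background, the drug and solvent curves would overlap.

The engineered isolates should therefore grow normally or nearly so in solvent, while their rapamycin cultures should be strongly inhibited. A small initial rise in density is expected as existing transcripts are translated and cells enlarge, followed within a few hours by a nearly flat curve far below the solvent plateau. The parent should grow similarly under both conditions.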